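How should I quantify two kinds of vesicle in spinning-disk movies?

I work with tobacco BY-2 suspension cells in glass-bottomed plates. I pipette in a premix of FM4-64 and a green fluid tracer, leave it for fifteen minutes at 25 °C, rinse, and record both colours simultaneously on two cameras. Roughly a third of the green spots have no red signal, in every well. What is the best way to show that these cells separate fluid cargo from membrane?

Best answer: People usually count spots across more wells, but a staining bias would repeat in every well. Even premixed dyes may cross the cell wall at different rates, leaving early vesicles with one colour. Give both together on ice for about 45 minutes, so they arrive while endocytosis is paused. Rinse cold, rewarm, and compare with your current protocol at equal chase times. If green-only spots mostly disappear, suspect staining or detection. Otherwise, load longer and check sensitivity before claiming sorting. That timing comes from Chara, so adjust it for BY-2 and confirm recovery from chilling.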